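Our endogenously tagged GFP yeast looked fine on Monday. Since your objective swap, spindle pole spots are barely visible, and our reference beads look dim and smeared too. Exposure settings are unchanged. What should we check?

The objective or its immersion is the likeliest problem, since dim, smeared beads put the fault in the optics. Use the beads to check these in order:

1. Clean the front lens with lens tissue and approved cleaner, then apply fresh immersion medium of the correct type to a clean slide. Bubbles and mixed oils both cause this.
2. Confirm that the objective matches Monday's and is screwed fully home. Spindle poles usually need about 1.4 NA, and a phase objective costs some light.
3. Open any iris fully, and set any correction collar to 0.17 mm for a No. 1.5 coverslip, then adjust for the sharpest beads. Both are easily knocked during a swap.
4. Remove any DIC prism or analyser, which can respectively double the spots and dim them.
5. Check that the software has the right objective selected and that the slide sits flat.

A bead z-stack in 0.2 µm steps helps separate these. Rings on only one side of focus suggest the wrong immersion medium or collar setting, while a sideways flare suggests a bubble, tilt or damage.

If nothing helps, refit Monday's objective. Recovery implicates the replacement, while continued smearing means the light path needs inspecting. Avoid compensating with longer exposures, which will bleach the GFP without restoring resolution.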